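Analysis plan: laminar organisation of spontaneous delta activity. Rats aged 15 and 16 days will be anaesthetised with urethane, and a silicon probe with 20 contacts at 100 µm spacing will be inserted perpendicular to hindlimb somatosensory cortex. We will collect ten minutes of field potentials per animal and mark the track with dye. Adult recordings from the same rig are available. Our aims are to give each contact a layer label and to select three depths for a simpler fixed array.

We will calibrate the polarity reversal in the pups themselves before using it to label any contact. At days 14–16, delta is expected to reverse gradually around 750–900 µm, in layers IV–V, and be most negative in layer VI. Adult delta reverses near 400 µm and peaks in layer V. Layer thickness is similar at both ages, but juveniles lack the strong middle-layer sinks that later pull the reversal upward. An adult template would put the reversal 350–500 µm too shallow, and scaling it down would be worse.

1. **Recording.** Several pups will be recorded across the full cortical depth against a neck wire, since a nearby reference distorts the landmarks.

2. **Reversal depth.** Profiles will be aligned to the pia. Delta power at each contact will be the mean squared voltage after filtering at 0.5–3 Hz. We will accept a trough as the reversal only if simultaneous waves have opposite signs above and below it, and will report the median depth and its spread across animals.

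3. **Layer labels.** Layers will be read from the dye tracks. Histological depths will be divided by the linear shrinkage factor, the square root of section area after processing divided by area before.

4. **Ambiguous profiles.** We expect weak signals and broad minima. Some pups may barely reverse, and day 15 animals may lack a clear deep power peak. In such cases we will calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with voltage V, depth z and h = 100 µm. Juvenile sinks should be mainly deep, whereas adult sinks should span layers III–V.

5. **Array geometry.** Starting depths will be 200, 850 and 1,500–1,600 µm, the outer two being anatomical estimates. We will avoid 1,000 µm for the deep contact because it may be nearly flat.

These expectations rest on few animals in one preparation, so our measurements will set the final depths. Other ages, areas, species, waking states or evoked responses will require fresh calibration.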